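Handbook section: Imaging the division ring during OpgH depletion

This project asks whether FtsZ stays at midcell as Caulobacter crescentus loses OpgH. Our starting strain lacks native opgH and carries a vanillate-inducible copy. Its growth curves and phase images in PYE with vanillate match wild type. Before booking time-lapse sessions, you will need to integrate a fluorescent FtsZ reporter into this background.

An established OpgH depletion strain can thrive in PYE even though making derivatives there fails, possibly because of low osmolarity.

1. Use M2G with 0.5 mM vanillate for culturing, transformation recovery, selection and patching, because nobody knows which stage is vulnerable.
2. Allow three to five days per plating at 30°C, since growth is slower.
3. If a PYE attempt gave nothing, switch medium before picking more colonies, because its yield may be almost zero.
4. Grow verified clones in either medium, keeping vanillate until the imaging washout, since depletion kills in both.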